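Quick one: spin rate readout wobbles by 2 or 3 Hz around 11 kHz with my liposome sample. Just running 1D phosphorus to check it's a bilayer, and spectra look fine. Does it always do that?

Yes, that's normal. A wobble of 2 or 3 Hz at 11 kHz is ordinary controller behaviour and won't affect a 1D phosphorus spectrum, so carry on.

If it grows to tens of hertz or starts jumping, stop and check the tachometer mark, cap and gas supply. Weighing the rotor before and after a run will reveal any leak.

For the bilayer check itself, bear in mind that 11 kHz averages away most of the shift anisotropy that identifies the phase. If you haven't already, record a static spectrum with proton decoupling, or spin at about 2 kHz and fit the sidebands. A static bilayer pattern has an upfield peak and a downfield shoulder, though small vesicles tumble fast enough to give a single isotropic line.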